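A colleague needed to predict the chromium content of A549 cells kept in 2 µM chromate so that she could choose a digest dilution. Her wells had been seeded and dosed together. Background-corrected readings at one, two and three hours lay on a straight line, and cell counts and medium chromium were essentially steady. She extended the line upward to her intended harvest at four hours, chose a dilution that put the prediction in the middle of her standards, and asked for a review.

Extending the line is what most analysts would try first, and here it is reasonable. Upward projection becomes unreliable when an early reading is carried across weeks of exposure and passaging, during which cellular chromium can settle below its first-day level. Her harvest comes just one hour after her last measurement, with no splitting or feeding in between and no sign of changing uptake.

She should use the fitted intercept plus four times the hourly slope, keep her chosen dilution, and check as usual that the reading falls within the standards.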